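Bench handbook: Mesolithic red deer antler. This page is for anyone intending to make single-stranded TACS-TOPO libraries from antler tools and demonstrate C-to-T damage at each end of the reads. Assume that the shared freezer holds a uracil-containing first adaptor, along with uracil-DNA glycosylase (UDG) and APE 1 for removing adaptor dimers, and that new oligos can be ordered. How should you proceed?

1. Leave those three reagents in the freezer. Together they erase 3′ C-to-T from ancient TACS-TOPO libraries, behind normal yield, mapping and 5′ damage.
2. Order a short, HPLC-purified, 5′-phosphorylated adaptor with the uracil changed to dSpacer, a stable baseless residue. Used without digestion, it preserves damage at both ends.
3. Ligate with 1 µL of 25 µM adaptor per 25 µL, then use Taq to copy the strand.
4. Hold the PCR mix at 72°C for five minutes before denaturing. Choose a uracil-tolerant polymerase, because the sample's uracils are still present.
5. Run a gel, as dimers escape more readily at very low input.

A newcomer might ask, "What actually makes the signal vanish, and would we work differently if that explanation were wrong?"

Probably the enzymes also cut the ancient DNA at its own uracils, the damaged cytosines we read as T. It could instead be that the adaptor influences how damaged ends are captured or trimmed, and the surviving 5′ signal is unexplained. These steps change the adaptor and remove the enzymes, so follow them either way.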